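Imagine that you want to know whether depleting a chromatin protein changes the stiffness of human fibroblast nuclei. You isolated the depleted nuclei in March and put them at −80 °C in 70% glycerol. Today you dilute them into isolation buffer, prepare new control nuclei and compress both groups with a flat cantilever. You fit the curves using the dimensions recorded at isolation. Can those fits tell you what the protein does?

They cannot, because storage differs along with the protein. Nuclei banked this way can stay roughly a quarter narrower and a third lower after the buffer is restored. Your fits may therefore use the wrong geometry, and smaller nuclei also tend to have higher apparent moduli. Give both groups the same storage history, measure each nucleus's width and height when you compress it, and plot modulus against size at matched indentation and frequency. Evidence for the amount of shrinkage is limited, so check fresh and thawed portions of one preparation yourself.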